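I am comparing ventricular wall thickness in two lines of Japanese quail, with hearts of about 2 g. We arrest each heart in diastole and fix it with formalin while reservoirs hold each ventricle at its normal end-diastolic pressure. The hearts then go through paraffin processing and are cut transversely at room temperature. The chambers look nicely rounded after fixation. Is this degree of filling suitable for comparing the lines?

Yes, keep your filling pressures. Physiological filling becomes a hazard when a small bird heart is frozen full of embedding medium. Even one stroke volume can then split the right ventricle, probably because the medium expands as the wall stiffens. Your hearts go into paraffin without being frozen, so there is no reason to reduce the fill. Fixation at controlled pressure gives you the reproducible distension you need. Use the same pressures and processing schedule for both lines, since paraffin processing shrinks tissue, and compare the walls at matching anatomical levels.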